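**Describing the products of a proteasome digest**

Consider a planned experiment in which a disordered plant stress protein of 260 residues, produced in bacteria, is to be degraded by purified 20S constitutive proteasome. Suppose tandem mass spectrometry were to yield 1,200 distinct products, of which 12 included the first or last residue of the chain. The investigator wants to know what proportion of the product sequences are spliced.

The ordinary calculation, spliced sequences divided by all sequences, is appropriate here.

That calculation misleads when short synthetic peptides are used as models of proteins. Among their unique products, about half of those retaining a substrate end are assigned as spliced, against about one in eight from the interior. End-containing products make up much of a short peptide's digest, so they pull the total upward, and the two classes must be reported separately.

In this example, only 1% of products contain an end. Whether all twelve were spliced or none were, the overall result would change by just one percentage point. Splitting the list would therefore leave the conclusion as it is. The protein is also made in cells, so the deletion impurities of chemical synthesis, which can be digested into apparent splice products, do not arise.

The analysis proceeds as usual.

1. Incubate the protein with and without proteasome under otherwise identical conditions, and analyze both samples in the same way.
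2. Remove products found in the enzyme-free sample, since they cannot be credited to the proteasome.
3. Impose a common minimum length, such as eight residues. Different thresholds for spliced and non-spliced products would distort their ratio.
4. Collapse repeated identifications so that each sequence counts once. The result will describe the variety of products, which is different from their molar yield.
5. Count the spliced sequences, S, and the non-spliced sequences, N, and calculate 100 × S/(S + N). Whole proteins typically give a share of about a tenth to an eighth.
6. Report this one pooled percentage for the protein, together with the two counts and the length threshold.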